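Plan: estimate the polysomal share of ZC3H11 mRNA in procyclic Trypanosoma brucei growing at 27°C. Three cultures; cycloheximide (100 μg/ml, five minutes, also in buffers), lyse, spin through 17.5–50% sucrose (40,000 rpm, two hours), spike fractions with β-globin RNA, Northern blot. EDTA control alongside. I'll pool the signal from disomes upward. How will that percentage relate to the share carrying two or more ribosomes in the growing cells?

The gradient reports the state in growing cells provided that transcripts do not cross the boundary between one and two ribosomes during handling. Cycloheximide in the culture and buffers limits run-off. The β-globin spike corrects for unequal RNA recovery among fractions, and EDTA checks that the heavy signal shifts when ribosomes dissociate.

The step to weigh is the five-minute pretreatment, because cycloheximide stops elongation while initiation continues. Could that load idle ZC3H11 mRNA into polysomes? A newly assembled ribosome stalls at or near the start codon and blocks the next from forming there, so each transcript can generally gain only about one. An empty transcript becomes a monosome and stays outside the pool, while an existing polysome was already inside it. The main transcripts reclassified are those with exactly one ribosome, already clear of the start codon, that initiate again and become disomes. A large error would require much of the mRNA to be in that particular state. Repressed transcripts are mostly empty and initiate poorly, while actively translated ones mostly carry several ribosomes, so the effect should be small and upward.

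The spike-corrected, EDTA-sensitive signal from disomes upward, divided by the total across all fractions, should therefore be a good approximation of the share carrying two or more ribosomes at 27°C, perhaps slightly on the high side.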